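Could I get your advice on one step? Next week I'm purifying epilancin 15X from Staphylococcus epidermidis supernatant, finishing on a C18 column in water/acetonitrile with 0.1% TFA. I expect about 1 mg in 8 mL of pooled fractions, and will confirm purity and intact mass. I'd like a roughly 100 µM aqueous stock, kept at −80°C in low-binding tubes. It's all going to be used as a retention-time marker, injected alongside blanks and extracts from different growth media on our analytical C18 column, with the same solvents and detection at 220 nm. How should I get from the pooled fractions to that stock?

Your stock only has to give a recognizable peak at a reproducible position, so what matters is whether anything between collection and the last injection could move or obscure that peak.

Drying will leave this cationic peptide as its trifluoroacetate salt. That can matter in biological assays, but you will be injecting it straight back into 0.1% TFA, so exchanging the counterion would cost material and gain nothing. The salt and retained water also inflate the apparent weight, although a modest concentration error will not affect a retention marker. Leftover acetonitrile could distort the injected peak, and freeze-drying removes it.

Chemical change during storage is more relevant, since oxidation of the thioether bridges or reactions at the dehydrated residues could create peaks with different retention times. Those processes are encouraged by oxidants, alkaline pH, thiols and prolonged warmth. A mildly acidic solution at −80°C offers them little opportunity, and a few hours in an autosampler should be tolerable. Adsorption is similarly unlikely to matter at 100 µM in low-binding tubes, and a small loss would only reduce the peak's height. With its many lysines, the peptide should also redissolve readily in water.

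I would therefore lyophilize the pool directly, adding water first if it contains too much acetonitrile to stay frozen, and dissolve the residue in HPLC-grade water. At about 3.2 kDa, 1 mg is roughly 0.31 µmol, so you need about 3.1 mL for 100 µM, scaled to your actual yield. If that milligram is the weighed salt, the concentration will be somewhat lower, which is fine. A 10 µL injection will contain around 3 µg, ample for detection at 220 nm.

Run your planned purity and mass checks on that solution, divide it into convenient 50 to 100 µL aliquots, and freeze them. I am confident this ordinary route will give you a good marker without any further cleanup.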